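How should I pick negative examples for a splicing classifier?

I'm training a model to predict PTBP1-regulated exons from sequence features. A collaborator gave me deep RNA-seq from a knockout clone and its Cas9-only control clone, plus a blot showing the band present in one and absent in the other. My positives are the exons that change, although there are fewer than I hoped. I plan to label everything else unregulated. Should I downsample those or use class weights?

Check the labels before balancing them. "Unchanged" can stand for "unregulated" only if the control had a normal amount of PTBP1, which that blot cannot tell you. A clone can emerge from Cas9 selection with a visible band but far less protein than its parent. Exons needing the full dose would then land among your negatives, and the model would learn to recognize only highly sensitive targets. Cross-validation would miss this, because the held-out labels share the error.

Ask your collaborator to quantify the control against a dilution series of parental lysate on one blot, with a loading marker, and to sequence parental RNA. Calculate included/(included + skipped) throughout. If the control is low, rebuild the labels using parental cells and controls that match them. Meanwhile, treat unchanged exons as unlabeled.

Accept negatives that are well covered and stable across the full dose range, provided several known targets respond. Ideally, confirm them with acute depletion, since compensation can also hide targets. Then class weights are a reasonable start. Evidence for weak controls is limited to one cell line, so yours may well pass.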